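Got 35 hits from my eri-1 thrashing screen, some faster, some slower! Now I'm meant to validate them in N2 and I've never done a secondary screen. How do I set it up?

Retest all 35 in N2 and eri-1 side by side, blind, on three separate days. Including eri-1 lets you distinguish a false hit from one that simply needs sensitized RNAi, which is common for neuronal genes.

- Streak each clone and sequence the insert first, because libraries contain some wrong clones.
- Seed fresh cultures on NGM with 1 mM IPTG and 25 µg/mL carbenicillin, and induce overnight at room temperature.
- Match the original screen's feeding schedule and scoring age. Synchronized L1s scored as day 1 adults are typical. Stay at 20°C, since eri-1 is sterile at 25°C.
- Work in batches of 8 to 12 clones, each with empty vector and a positive control such as unc-22 in both strains.
- Move about 20 worms per condition to an unseeded plate to shed bacteria, then into M9. Let them settle for a minute and film for 30 seconds at 30 frames per second or more. The ImageJ plugin wrMTrck can do the counting, but check a few by hand.

Film vector at the start and end of each session and keep the buffer temperature steady. Drift matters most for your faster hits, since healthy worms have little room to speed up.

Express each clone relative to the same strain's vector that day, and plot N2 against eri-1. For statistics, use two-sided tests with the daily means as replicates, include day in the model, and correct for multiple comparisons. Decide what passes beforehand, for example a change of at least 15% in all three runs, in a consistent direction within that strain. Expect effects to shrink and a fair number to disappear. One or two may even reverse in N2, possibly because knockdown there is shallower or largely spares neurons. Note any small, delayed or sick worms too, as they may be slow for uninteresting reasons.

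Clones that pass in the same direction in both strains are your strongest candidates. For those that repeat only in eri-1, try two generations of feeding in N2, or TU3401 if the gene is neuronal. If the strains' confidence intervals fall on opposite sides of vector, keep the clone and retest it, adding dilutions with vector bacteria in eri-1. If dilution gives the N2 direction, knockdown depth is the likely cause. Otherwise, try tissue-specific RNAi. Confirm your favorites with a mutant or a second, nonoverlapping RNAi fragment, choosing a mutant for any that reversed.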